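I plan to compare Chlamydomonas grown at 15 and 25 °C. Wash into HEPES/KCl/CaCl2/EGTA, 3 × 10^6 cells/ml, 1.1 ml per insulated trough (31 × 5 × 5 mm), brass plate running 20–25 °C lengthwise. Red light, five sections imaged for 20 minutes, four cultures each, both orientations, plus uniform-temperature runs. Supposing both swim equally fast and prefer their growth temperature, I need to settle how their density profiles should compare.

Thermotaxis biases swimming towards a preferred temperature, so cells gradually build up at the nearest available match. Red light avoids phototaxis. At roughly 0.1 mm/s, a cell could cross the trough in about five minutes, so 20 minutes allows a partial bias to show.

Could convection imitate this? A horizontal gradient in liquid this deep will drive circulation, roughly as fast as swimming or a few times faster, towards the cold end on top and back along the bottom. That mixes cells and can favour one end if they gather at a particular depth. Reversing the plate reverses the flow too. However, both groups experience the same circulation and swim equally fast. Unless they also occupy very different depths, it should flatten or shift both profiles together, leaving their order intact.

The profiles should therefore tilt in opposite directions relative to each other. Cells grown at 15 °C should favour the 20 °C end, the closest they can get to their preference, and cells grown at 25 °C should favour the 25 °C end. The difference should develop over time and follow the temperature when the orientation is reversed, while uniform-temperature runs stay near 20% per section. Equal speed does not guarantee equally steep profiles.

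I will compare mean cell position between groups, with each culture as one replicate. The stated dimensions hold only about 0.78 ml, so I will correct the fill volume and keep it identical throughout.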